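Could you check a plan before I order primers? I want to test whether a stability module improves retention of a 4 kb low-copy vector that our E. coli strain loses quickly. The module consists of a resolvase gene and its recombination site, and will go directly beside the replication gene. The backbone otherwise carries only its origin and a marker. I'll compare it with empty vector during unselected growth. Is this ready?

The first worry would be a control too stable to improve upon, but your vector's rapid loss settles that.

Placing a DNA-binding system against genes needed for maintenance can be risky, because a protein that extends along the DNA may switch them off and conceal its own benefit. That is probably why working type IA partition cassettes can fail on small vectors, and why they are tested between lac operators with lacIq on the backbone.

This requires a spreading protein such as ParB, and your construct encodes none. A resolvase assembles at its own site and converts plasmid multimers to monomers, so there is nothing to fence in. Clone it directly as planned, and measure retention of both plasmids at 0, 20 and 40 generations in three independent cultures each.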